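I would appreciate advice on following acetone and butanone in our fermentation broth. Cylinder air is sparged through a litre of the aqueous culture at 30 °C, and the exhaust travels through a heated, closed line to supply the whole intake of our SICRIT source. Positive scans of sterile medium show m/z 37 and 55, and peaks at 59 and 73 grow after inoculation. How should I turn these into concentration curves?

Treat 59 and 73 as candidate protonated acetone and butanone, and calibrate in the ordinary way.

With cylinder air and a closed line, I would first ask whether the gas arrives dry. At a few ppm of water, a reagent at m/z 29, probably N₂H⁺, can fragment small ketones as it protonates them, and a peak at 59 might then come from a larger molecule. Your gas has bubbled through a litre of warm broth, so that condition does not arise. The water clusters at 37 and 55 agree with this, and you need no extra humidifier.

Spike sterile medium with each ketone at five or so concentrations spanning your expected range. Measure these in the same vessel at the same temperature, volume and gas flow, waiting for a steady signal each time. Subtract the medium blank and fit the linear range. Keep the line warm to prevent condensation, and run a check standard daily. Since isomers share these masses, confirm the identities once by GC-MS.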